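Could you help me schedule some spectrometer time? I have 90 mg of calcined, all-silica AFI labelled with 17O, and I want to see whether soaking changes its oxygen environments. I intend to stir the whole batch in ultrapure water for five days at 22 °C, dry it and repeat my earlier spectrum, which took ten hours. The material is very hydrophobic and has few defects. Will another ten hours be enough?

Liquid water can swap oxygen with an all-silica framework without filling its pores, so your soak is likely to wash out some label. Exchange begins within hours, even where silanols are undetectable, and diffraction and 29Si spectra may hardly change. A week of stirring replaces roughly 10–50% in other siliceous zeolites. AFI exchanges too, but I have no dependable figure for it.

Keep most of your batch dry. Put a small portion through the same five days, stirring speed and drying. Do not scale up from a brief soak, because exchange is not linear in time.

Record short-flip-angle 17O MAS spectra of weighed treated and untreated powder alongside a standard of known enrichment. The treated-to-untreated ratio of intensity per milligram gives approximately 1 − f, where f is the fraction exchanged. Allow several percentage points of uncertainty.

Then book 10/(1 − f)² hours for the same sample mass. That is about 12 hours if a tenth exchanges and 40 if half does. Use triple-quantum MAS to confirm Si–O–Si label, and assess damage separately by 29Si NMR and diffraction.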